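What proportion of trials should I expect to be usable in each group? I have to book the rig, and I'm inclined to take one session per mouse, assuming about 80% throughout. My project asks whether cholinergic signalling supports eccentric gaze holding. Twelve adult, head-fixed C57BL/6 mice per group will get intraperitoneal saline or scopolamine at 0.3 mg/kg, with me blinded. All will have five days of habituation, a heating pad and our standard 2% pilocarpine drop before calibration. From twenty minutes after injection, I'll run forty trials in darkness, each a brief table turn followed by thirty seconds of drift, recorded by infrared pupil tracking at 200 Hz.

Forty trials of thirty seconds, with turns and resets, take perhaps half an hour, so recording runs from about twenty to fifty minutes after injection. Scopolamine should be active throughout. Five days of habituation should limit struggling, the heating pad covers cooling, and 200 Hz is ample for drift lasting seconds. With a well-constricted pupil, 80% seems plausible for the saline mice.

That constriction matters, because in darkness a mouse's pupil opens until the lids clip its edge and the tracker loses its centre. Pilocarpine prevents this through muscarinic receptors on the iris sphincter, which are among the receptors scopolamine blocks. So which drug wins? A 25 g mouse receives 7.5 µg of scopolamine, roughly one micromolar if spread evenly. Even if the free concentration at the iris is a tenth of that, it is about a hundred times the drug's nanomolar binding constant. The drop contains around 80 mM pilocarpine, which sounds overwhelming, but only a tiny fraction gets inside the eye, and it is a partial agonist with micromolar affinity. I can't count on it holding, particularly as it clears.

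The risk is therefore a loss concentrated in the scopolamine group, possibly of whole sessions, in which case extra trials would not help. Even surviving trials could mislead, since a changing pupil can shift its apparent centre and mimic drift. Large pupils could also reveal the treatment to you.

I would pencil in 80% for saline only, and hold the full booking until you have run three spare mice through the exact scopolamine and pilocarpine schedule, recording pupil diameter and usable trials for the full fifty minutes in darkness. If the pupils stay small and stable, book one session per mouse using the observed yield. If they dilate beyond reliable tracking, move both groups to a method that does not depend on the pupil, such as tracking a corneal marker or an implanted magnet, and establish that method's yield before booking.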